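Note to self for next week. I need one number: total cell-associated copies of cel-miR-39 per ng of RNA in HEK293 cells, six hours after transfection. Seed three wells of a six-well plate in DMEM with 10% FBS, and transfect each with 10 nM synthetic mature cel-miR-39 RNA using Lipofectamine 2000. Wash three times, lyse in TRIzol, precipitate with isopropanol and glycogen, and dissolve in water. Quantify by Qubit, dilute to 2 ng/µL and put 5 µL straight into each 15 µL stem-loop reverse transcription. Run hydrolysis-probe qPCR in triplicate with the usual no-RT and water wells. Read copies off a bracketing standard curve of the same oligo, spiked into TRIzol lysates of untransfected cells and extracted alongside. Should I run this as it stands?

The main question is whether a transfected oligo could overload an assay designed for scarce microRNAs. More input improves detection until the target exhausts the stem-loop primer or amplifies too early to set a baseline. Assuming 2 mL of medium, each well receives 20 pmol. With a typical yield of 20 µg of RNA, even complete retention would put only 10 fmol into the 10 ng reaction. A typical 50 nM primer supplies 750 fmol in 15 µL, a 75-fold excess at that ceiling. Cycle thresholds may be early, but the bracketing standards will show whether the response is linear there. Further dilution is not required in advance.

Loss during extraction is the opposite concern, since short RNAs can precipitate poorly from dilute samples. A six-well lysate provides ample carrier, glycogen helps, and standards extracted from the same kind of lysate share both the losses and any inhibition. The oligo also cannot materially inflate the Qubit reading, because the entire dose weighs about 140 ng, under 1% of the assumed yield.

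Much of the signal may come from endosomes or surface-bound complexes. That would undermine a claim about cytosolic or active microRNA, but both pools belong in a total cell-associated count. More washing would remove little additional free oligo while risking loss of loosely adherent HEK293 cells, so three washes is sensible. Some complexes may stick to plastic, but nothing stated suggests that they would dominate over a cell monolayer. Degradation during the six hours is likewise part of what determines the number remaining.

Finally, human cells have no endogenous cel-miR-39, the standard is the identical molecule, and the no-RT and water wells cover ordinary contamination. Three wells are adequate for a descriptive value from one transfection.

Yes, run it as it stands. Confidence is high that it will measure the quantity specified.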